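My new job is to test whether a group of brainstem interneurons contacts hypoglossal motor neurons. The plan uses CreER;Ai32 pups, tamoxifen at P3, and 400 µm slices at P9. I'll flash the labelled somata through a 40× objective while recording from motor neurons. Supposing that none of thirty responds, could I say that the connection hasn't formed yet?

Two things will be maturing at once: the circuit, and the tool I'm probing it with. A recently induced protein may be too scarce to act, and its immaturity can pass for the animal's. With six days of expression, my interneurons might never spike, and I'd date the connection too late.

In one dorsal horn line, Ai32 can't fire cells with brief pulses a week after tamoxifen. It takes roughly three weeks, probably while opsin builds up. For neonatal brainstem that's only a suspicion, but I can't fit such a wait between birth and P9.

So I'll first record labelled cells at P9, measuring photocurrent at −70 mV with a 500 ms step, then spiking from rest with ten 5 ms pulses at 0.1 Hz. If they fail, I'll look for a constitutive driver and verify its spiking too before interpreting any silent motor neuron.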